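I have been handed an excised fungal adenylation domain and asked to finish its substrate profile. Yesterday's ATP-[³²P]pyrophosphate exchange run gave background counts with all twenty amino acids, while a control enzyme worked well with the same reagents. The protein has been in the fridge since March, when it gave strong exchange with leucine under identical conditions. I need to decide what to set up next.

Could this be a healthy enzyme that exchange cannot see? That can happen when adenylation is effectively irreversible, because label enters ATP only through the reverse reaction. I would then rescreen by hydroxylamine trapping before blaming the protein. But this very preparation exchanged with leucine in March, so its reaction runs backwards and my panel contains a substrate. Deterioration in storage is the likely explanation, and I have no reason to add trapping. I will purify a fresh batch, check it with leucine and repeat the usual exchange screen.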